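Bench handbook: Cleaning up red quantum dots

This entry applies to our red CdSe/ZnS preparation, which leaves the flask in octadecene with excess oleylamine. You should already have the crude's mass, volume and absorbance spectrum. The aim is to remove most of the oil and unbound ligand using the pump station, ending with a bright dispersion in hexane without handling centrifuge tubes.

1. Load crude together with methanol onto methanol-conditioned, nonporous octadecyl-silanized beads. The oil stays separate and coats them, holding the dots. Never substitute ethanol here, since the precipitate it forms cannot attach by itself.
2. Pass about 2 VE of methanol to extract impurities while preserving the coating. VE is the volume that flushes out 99.5% of a dye pulse.
3. Only now apply about 0.5 VE of ethanol. It extracts more strongly, so stop if the outlet fluoresces.
4. Switch to hexane, which redisperses the dots for collection.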